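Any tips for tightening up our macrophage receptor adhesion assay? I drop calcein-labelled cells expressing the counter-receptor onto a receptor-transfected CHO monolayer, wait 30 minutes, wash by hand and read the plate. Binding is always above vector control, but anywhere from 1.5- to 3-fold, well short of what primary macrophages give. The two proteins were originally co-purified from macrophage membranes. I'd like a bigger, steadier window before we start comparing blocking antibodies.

Hand washing is the likeliest source of scatter, so replace that first. Fill the wells, seal without bubbles, invert and spin at about 50 g for five minutes, titrating the force until vector wells retain under 5%. Read before and after to get the fraction bound. Start with 50,000 labelled cells per well in a 96-well plate, six replicates, and buffer containing 0.5% BSA and 1 mM each of calcium and magnesium. Check that the monolayers survive.

For the small window, check surface expression by flow and sort a stable, high-expressing CHO pool. Detach the labelled cells without trypsin.

There may also be a missing component. Co-purification from macrophage membranes could mean the proteins associate within one membrane, and macrophages may adhere through that complex. If they express both, your CHO cells reproduce only half of it. On one plate, compare vector, receptor, counter-receptor and both in the monolayer, at matched surface levels. If coexpression wins, use that line. If counter-receptor alone supports binding, suspect homophilic adhesion, which changes what your antibodies need to block.

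Macrophages also adhere through integrins, so their signal may be an unfair target. If your window stays small, try plates coated with receptor-Fc at 5 to 10 µg/mL. Aim for a Z-prime near 0.5 before comparing antibodies, and use Fabs or Fc block with macrophages.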